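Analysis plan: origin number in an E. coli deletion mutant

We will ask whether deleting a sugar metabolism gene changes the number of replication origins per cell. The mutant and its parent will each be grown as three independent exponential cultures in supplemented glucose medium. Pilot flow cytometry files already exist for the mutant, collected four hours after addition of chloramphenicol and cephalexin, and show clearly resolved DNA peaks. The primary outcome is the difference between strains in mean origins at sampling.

Both strains will be measured afresh after simultaneous addition of rifampicin (300 µg/ml) and cephalexin (36 µg/ml). Incubation will last about four hours, with a later sample to confirm a stable histogram. Each culture will contribute one mean, Σ n·f(n), where f(n) is the proportion of cells with n chromosomes. Unresolved histograms will not be scored.

The pilot files will be excluded from the primary outcome. Chloramphenicol arrests translation promptly but is slower than rifampicin to end initiation, and the additional rounds yield whole chromosomes and resolved peaks. An overestimate on the order of a quarter could masquerade as a mutant phenotype if set against a rifampicin-treated parent. Pilot values will therefore appear only as chromosome counts after chloramphenicol runout, which bound origin number from above if division stopped and replication finished.

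Because this bias has not been found consistently across laboratories, we will also treat part of one culture per strain with chloramphenicol (200 µg/ml) and cephalexin. The ratio of the paired means will estimate the excess in our conditions.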